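Cells can acquire new properties from the steps that ready them for an experiment. Pipetting the human line BeHAPe to separate its cells raises membrane blisters that hinder electrical recording. The susceptibility is probably genetic, but handling brings it out. In general, a step that feels harmless to us may be a stimulus to a cell.

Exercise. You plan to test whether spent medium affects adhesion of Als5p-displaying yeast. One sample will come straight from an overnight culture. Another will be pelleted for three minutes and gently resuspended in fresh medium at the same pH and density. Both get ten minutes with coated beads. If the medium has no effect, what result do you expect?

Solution. Only one sample experiences extra force, so any response to force will be attributed to the intended variable. Pelleting and resuspension correspond to the pipetting, and a change in Als5p, probably clustering, corresponds to the blisters. This particular response strengthens binding. Expect the fresh-medium sample to bind more, falsely suggesting an inhibitor in spent medium.

Even without vortexing, one spin and gentle resuspension can increase initial adhesion about 1.7-fold. Grow the cells in buffered medium and assay them directly for the baseline. Then rehearse the exchange by returning cells to their own medium, and accept the procedure only if they match the never-centrifuged sample.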